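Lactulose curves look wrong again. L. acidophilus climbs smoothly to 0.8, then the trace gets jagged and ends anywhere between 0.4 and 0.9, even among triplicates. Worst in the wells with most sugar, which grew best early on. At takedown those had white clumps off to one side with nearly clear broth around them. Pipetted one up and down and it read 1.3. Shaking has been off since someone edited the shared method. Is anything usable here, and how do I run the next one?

Your cells are clumping and settling out of the light path, so the jagged traces are a reading artefact. The resuspended 1.3 suggests they grew well, and the richest wells are worst because high density and acid favour aggregation.

Lag and early growth rate are usable where the traces are smooth and the triplicates agree. Cut each curve before the noise starts, and discard final OD and whole-curve area. If the plate is still fresh, resuspend every well and reread it for endpoints.

Next time, restore shaking in your own saved copy of the method. Use the old settings if an earlier run file has them, or start with 30 seconds of vigorous double-orbital shaking before each read, every 15 minutes, with 200 µL per well at 37°C. Keep the plate sealed or anaerobic, and average several positions per well if you can. Include glucose, no-sugar and uninoculated controls, and finish with a resuspended reading, diluted if above about 0.8.

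Shaking may not break up every clump. If they persist, check that the medium contains 0.1% Tween 80, then fall back on replicate tubes, vortexed and read at intervals, with final pH as a cross-check. Look over other runs since the method was edited too, as they may have the same artefact.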